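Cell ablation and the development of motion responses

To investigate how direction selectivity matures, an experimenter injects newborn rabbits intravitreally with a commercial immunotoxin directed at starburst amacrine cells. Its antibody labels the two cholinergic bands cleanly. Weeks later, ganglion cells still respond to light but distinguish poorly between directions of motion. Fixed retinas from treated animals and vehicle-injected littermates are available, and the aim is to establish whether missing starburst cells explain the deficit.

That inference requires a census of the full retinal depth. Selective staining does not guarantee selective killing, and horizontal cells may suffer as much as the target despite surviving ganglion cells and normal-looking photoreceptors.

Stain eccentricity-matched vertical sections for ChAT and a broader marker such as calbindin, first verifying its pattern in control rabbits. Count each class separately and compare fractional losses, 1 − (treated density / control density). Collateral damage is poorly characterized across species and must be checked in each preparation. Substantial horizontal cell loss, confirmed with another marker, leaves the starburst contribution undetermined.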